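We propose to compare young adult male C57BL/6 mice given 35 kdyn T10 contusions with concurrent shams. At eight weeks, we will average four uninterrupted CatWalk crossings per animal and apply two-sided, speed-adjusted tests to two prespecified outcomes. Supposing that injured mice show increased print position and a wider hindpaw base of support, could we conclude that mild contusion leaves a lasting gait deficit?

As reviewer, I considered whether relying on one standard background could distort this inference. A stock's native faults can be mistaken for an experimental effect, or bury one, when they already dominate the chosen measure. A/J mice are the relevant example. Their print position is abnormal and their regularity index about 50% without injury, which probably obscures mild contusion and makes girdle and four-paw support the better outcomes for them.

This proposal uses C57BL/6, in which print position and hindpaw base of support are the very measures that respond at this severity and time point. The shams share that background, so strain alone could not produce the difference.

I support the design as written. If both measures increase, report each difference from sham with its confidence interval, and conclude that impaired paw placement and a widened stance are present at eight weeks.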